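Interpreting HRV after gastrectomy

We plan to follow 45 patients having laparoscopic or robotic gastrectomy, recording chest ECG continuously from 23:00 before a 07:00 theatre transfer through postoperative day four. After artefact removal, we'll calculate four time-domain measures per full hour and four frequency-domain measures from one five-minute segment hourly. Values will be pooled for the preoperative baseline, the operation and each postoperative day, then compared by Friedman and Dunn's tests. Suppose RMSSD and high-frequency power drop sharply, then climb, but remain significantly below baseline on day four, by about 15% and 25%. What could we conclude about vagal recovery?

The baseline covers only 23:00 to 07:00, when patients are lying down and mostly asleep, whereas each postoperative day includes about sixteen waking hours. RMSSD and high-frequency power normally peak at night, so the periods would differ even without surgery.

As a rough illustration, a fully recovered patient with an RMSSD of 30 ms at night and 23 ms by day averages about 25 ms, some 15% below baseline. High-frequency power scales approximately with RMSSD squared, giving a deficit of roughly 25 to 30%. The mismatch is therefore as large as the whole day-four finding. Preoperative anxiety and postoperative bed rest may narrow it, but cannot be assumed to cancel it, and Friedman and Dunn's tests will detect a consistent bias as readily as a real effect.

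The sharp fall and subsequent climb support early suppression of vagal modulation followed by recovery, particularly as full postoperative days cover matching hours. They do not show that recovery is incomplete on day four, because complete recovery could give the same numbers. The hourly data should be reanalysed using 23:00 to 07:00 for every night. Only a deficit remaining in that comparison would support persistent suppression.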